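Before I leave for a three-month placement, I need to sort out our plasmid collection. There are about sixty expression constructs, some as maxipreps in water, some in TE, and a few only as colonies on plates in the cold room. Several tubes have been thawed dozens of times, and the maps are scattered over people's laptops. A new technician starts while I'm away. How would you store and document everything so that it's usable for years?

I would keep each construct in three forms: a glycerol stock at −80°C, an archive DNA aliquot in a different freezer, and a working tube. Give each a permanent number that links to one shared record.

Start with the plates, because those are the only constructs you could soon lose. Restreak on the right antibiotic, grow a single colony overnight, and use that culture for both a miniprep and duplicate glycerol stocks, mixing equal volumes of culture and sterile 50% glycerol. If nothing grows, miniprep a scraping of the old colonies and transform with that, since plasmid often outlasts the cells.

The maxipreps are probably fine, as plasmids tolerate repeated thawing well. Set aside a few micrograms of each in screw-cap tubes at −20°C, adding concentrated TE to the archive aliquots that are in water, and split the rest into working aliquots. Retransform in batches of twelve to make glycerol stocks, using DH5α for most and a strain such as Stbl3 at 30°C for lentiviral or repetitive constructs. If time runs short, this can wait for the technician, because the DNA is enough to recover everything.

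Send everything for whole-plasmid sequencing, usually about $15 to $20 each. That gives you reliable maps and catches mislabeled tubes. If money is tight, sequence the irreplaceable and most-used constructs and digest the others. Collect the laptop maps now anyway, for their annotations and history.

Store the maps as GenBank files on a lab-owned drive, with a spreadsheet listing number, name, insert, tags, backbone, antibiotic, strain, source, transfer restrictions, concentration, box position and verification date. Benchling works well instead if the lab already uses it. Print freezer-proof labels and number the lids too.

Finally, leave the technician a one-page guide that says to scrape glycerol stocks without thawing them, never use the archive for experiments, and register new plasmids before freezing them. Have a colleague recover one construct using only that page, then name them as the contact while you're away.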